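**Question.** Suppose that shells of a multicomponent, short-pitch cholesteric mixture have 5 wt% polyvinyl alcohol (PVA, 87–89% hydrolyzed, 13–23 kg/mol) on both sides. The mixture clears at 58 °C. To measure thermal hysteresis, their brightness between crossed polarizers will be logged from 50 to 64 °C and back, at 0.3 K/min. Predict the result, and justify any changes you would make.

**Model answer.** Thermal lag often distorts hysteresis measurements, but should be small at so slow a ramp.

A loop also assumes that the same object exists on both legs, although its stabilizer faces a different liquid after each transition. Material taken up from a surface layer during disordering may be thrown out during reordering, so protection in one direction doesn't guarantee it in the other.

Expulsion of PVA's acetate groups is a possible, unproven reason why these shells fail asymmetrically. On heating, anchoring starts to change about 1.5 K below clearing, and the shells then go dark. On cooling, isolated birefringent islands appear and the shells rupture within seconds. The return trace would describe their remnants, and the mismatch could be misread as hysteresis.

The 80–89% grades suit shells that stay cholesteric, while this program calls for 98–99+% hydrolysis, which keeps them intact. I would substitute 98% PVA of the same chain length, at 5 wt% in both phases, dissolving it at 90–95 °C. The anchoring change should then shrink to a few focal conic domains on the thin side, and the shells should return with a fan texture. I would film the cooling and confirm the shell count before interpreting either trace.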